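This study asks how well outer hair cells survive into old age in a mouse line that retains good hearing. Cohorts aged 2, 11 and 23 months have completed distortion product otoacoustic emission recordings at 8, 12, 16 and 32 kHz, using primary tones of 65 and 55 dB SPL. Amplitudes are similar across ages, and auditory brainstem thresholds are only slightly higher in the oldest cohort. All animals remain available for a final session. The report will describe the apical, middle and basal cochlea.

The primary outcome will be survival determined by cell counts. Emissions cannot supply this outcome, because they can remain nearly youthful when about half to three quarters of the outer hair cells at the nominal place are missing. Brainstem thresholds may also give little warning.

1. At the final session, we will repeat the recordings and add lower stimulus levels, which may expose hidden deficits. We will then fix the recorded cochleae from all three cohorts.
2. We will label whole mounts with phalloidin and an antibody to myosin VI.
3. We will sample from apex to base, record each field's distance from the apex, and include all four test places using a mouse frequency map. Apical fields have priority because well-hearing mice can lose cells there first. A basal field will never replace a damaged apical one.
4. We will count inner and outer hair cells separately over 100 micrometer lengths, adding fields where loss is patchy. Fields will be averaged to give one density per cell type, place and mouse.
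5. For each older cohort, we will calculate percent survival as 100 × density / mean density at the same place in the 2-month cohort. The reference must come from this line because strains start with different densities.
6. We will present survival beside the amplitude difference from young mice at each frequency. Where they disagree, we will recheck the mapping and neighboring fields. Confirmed low counts will stand however normal the emissions appear. Opposite ears will be reserved for scanning electron microscopy of surviving bundles.

For any region without usable tissue, we will state that survival was not assessed and substantial loss cannot be excluded. We will not convert decibels into cell numbers. Evidence for the size of the mismatch is limited to males of one strain, so our counts must establish whether it occurs in this line.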